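Two proteins, PDX1 and NKX6.1, are used to identify pancreatic progenitors grown from stem cells. A dish can be rich in cells bearing both and still produce few insulin-making cells, possibly because their patterning is altered. Protocols must be judged by final yield.

Similarly, a compound may stop every juvenile liver fluke from moving while leaving most alive. Stillness is easier to achieve than death, so killing must be confirmed with a live/dead stain. In both cases, a preliminary sign promises more than has been delivered.

**Worked case**

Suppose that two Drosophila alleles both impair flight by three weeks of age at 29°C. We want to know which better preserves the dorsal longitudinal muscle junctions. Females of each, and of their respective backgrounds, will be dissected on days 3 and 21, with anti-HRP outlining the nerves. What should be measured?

A visible nerve, like a marked progenitor or a quiet fluke, meets only part of the requirement. HRP stains membrane even after synapses deteriorate, so ranking by length could favour the more damaged allele. In these junctions, length often rises or stays level during decline, and varies in direction with background and perturbation.

Rank instead by the fraction of boutons retaining Synapsin and dPak, which is much more consistent. Image a fixed region and depth, locate boutons by HRP alone, and apply thresholds from young controls. Compare each allele's fall with that of its own background. Because these proteins are also only markers, test flight at both ages before claiming better function.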